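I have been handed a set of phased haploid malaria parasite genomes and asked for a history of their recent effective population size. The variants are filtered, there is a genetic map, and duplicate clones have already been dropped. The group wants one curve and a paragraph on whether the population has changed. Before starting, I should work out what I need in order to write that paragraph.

I'll feed hmmIBD segments of at least 2 cM to IBDNe. If the curve sags near generation 20, my instinct will be to blame bad calls around 2.5 cM. Yet even perfect calls can give that shape, partly through segments with ancestors less than 1.5 generations back. Dropping clones has left any siblings in place. Moving to 4 cM would leave their long segments too, while weakening my older estimates.

So I need a simulation with a smooth history, saved genealogies, and our sample size, recombination rate and marker density. I'll delete the true segments younger than 1.5 generations, plus calls overlapping them in the same pair, and compare fits before and after. That should remove much of the sag, though labs differ in what they find, so I must confirm it here.

I can't date real segments. I can only divide each pair's shared length by the map length and prune at several thresholds reaching the sibling range of 0.25 to 0.5. That proxy is unvalidated and can inflate recent estimates, so I'll calibrate it in the simulation. My paragraph will describe the broad trend and claim no bottleneck without outside evidence.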